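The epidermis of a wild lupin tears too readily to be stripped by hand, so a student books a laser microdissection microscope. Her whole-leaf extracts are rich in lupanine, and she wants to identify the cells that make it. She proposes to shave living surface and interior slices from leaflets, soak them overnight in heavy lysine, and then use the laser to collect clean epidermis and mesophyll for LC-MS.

The labeled lupanine in a captured sample is whatever its cells made or received, less whatever they lost before freezing. The reading therefore reflects the handling of the living tissue, however precisely the laser cuts.

**1. Why might her proposal identify the wrong cells?**

She separates the layers before incubating them. In narrow-leafed lupin, isolated epidermis retains hardly any alkaloid after several hours, although it is a major producer. Her surface slices could likewise look inactive. Cell death, metabolism and export are all possible causes, so analyzing the soaking liquid may not help. Little is known about other lupins, and she can test hers by comparing unlabeled lupanine in fresh and soaked slices.

**2. What should she do instead?**

She should detach whole leaves from plants four to six weeks old and supply 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petioles, under normal growth conditions. Controls receive ordinary lysine. At 0, 6, 10, 18 and 24 hours, she freezes at least three leaves. Only afterward does she cryosection them and capture each epidermis and the mesophyll, avoiding solvent washes that would extract alkaloids. She measures labeled lysine, possibly as its deaminated fragment, and lupanine at m/z 249.196 and 266.240 for the unlabeled and fully labeled forms. Signals are normalized to an internal standard and the amount of tissue collected.

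**3. How can she distinguish a producer from a recipient?**

At each time, she compares labeled lupanine abundance and percent labeling, 100 × labeled / (labeled + unlabeled). A producer should tend to lead in both before the product spreads, although a large existing pool lowers its percentage. If the leading tissue holds no more labeled lysine than the others, better delivery is an unlikely explanation. Rapid import is still possible, so she should also measure lysine decarboxylase and copper amine oxidase transcripts in tissues captured from freshly frozen leaves.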